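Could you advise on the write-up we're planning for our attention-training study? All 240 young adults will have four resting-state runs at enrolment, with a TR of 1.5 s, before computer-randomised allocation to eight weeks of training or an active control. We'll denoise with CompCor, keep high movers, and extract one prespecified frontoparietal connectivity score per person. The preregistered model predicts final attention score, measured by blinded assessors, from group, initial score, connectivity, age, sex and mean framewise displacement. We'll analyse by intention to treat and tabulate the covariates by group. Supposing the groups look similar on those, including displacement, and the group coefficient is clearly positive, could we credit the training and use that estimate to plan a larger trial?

Your causal claim rests on the randomisation, which makes it sturdier than the imaging details might suggest. Head movement can survive CompCor and end up in the connectivity score, and restless people may also attend less well, so that score could partly be a measure of restlessness. But the scans precede allocation, and whatever the score contains cannot have been caused by training or have influenced assignment. Contamination could make it a more or less useful predictor without systematically biasing the group coefficient. The same goes for respiration aliased at a TR of 1.5 s. These issues would matter if you interpreted connectivity as a neural mechanism, which your question does not require.

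Keeping high movers preserves the randomised sample. Regression to the mean should affect both arms alike, and adjusting for initial score handles chance differences at the start. Practice on the test is also shared, while the active control and blinded assessors limit expectation and scoring effects. Similar covariates will be reassuring to readers, although the inference does not depend on their matching.

Participants could still leave before the final assessment for reasons related to both their group and their progress, and intention to treat does not itself restore missing scores. Nothing you describe suggests such a loss, and the usual account of participant flow will show whether it occurred. The estimate will also carry sampling error, with a 95% interval of roughly a quarter of a standard deviation either way before adjustment, and probably less after it.

So yes, assuming follow-up is reasonably complete, you can credit the training with improving this attention score relative to the active control in young adults like these. Go ahead with the preregistered analysis and write-up as planned, and use the adjusted difference, together with its confidence interval, to size the larger trial.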